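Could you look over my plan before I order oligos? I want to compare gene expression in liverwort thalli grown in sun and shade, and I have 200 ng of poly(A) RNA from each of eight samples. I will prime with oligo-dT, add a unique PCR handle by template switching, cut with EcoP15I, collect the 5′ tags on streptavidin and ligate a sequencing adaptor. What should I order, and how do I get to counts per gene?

Libraries like yours can contain byproducts carrying the oligo-dT primer's sequence when that primer's 5′ end is unmodified. Biotinylating only the template-switching oligo (TSO) provides for capture but leaves this problem, so order 5′ biotin-TEG on both oligos, each with an EcoP15I site. The bulky group may stop reverse transcriptase from copying to the primer's end and switching onto the TSO. Poly(A)-end fragments will now bind the beads too, but without the TSO handle they should not amplify exponentially.

Reverse-transcribe with about 1.2 µM of each oligo, hydrolyze the RNA, and run about three PCR cycles with both primers carrying biotin-TEG. Digest, capture and ligate an adaptor with a degenerate two-base 5′ overhang. Amplify for about twelve cycles from adaptor and handle, gel-purify, and sequence from the adaptor. Report each gene's tags per million mapped tags, without length correction.

Evidence for the suppression is thin and its mechanism is untested, so check what fraction of unfiltered pilot reads contain the primer's sequence in either orientation.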